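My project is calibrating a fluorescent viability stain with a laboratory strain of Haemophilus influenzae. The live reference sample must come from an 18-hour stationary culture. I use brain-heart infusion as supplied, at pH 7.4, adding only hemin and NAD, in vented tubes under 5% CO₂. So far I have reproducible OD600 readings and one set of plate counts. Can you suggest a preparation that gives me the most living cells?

The change most worth making is to start the broth at about pH 9.0. This organism acidifies its medium, and it tolerates a far more alkaline start than the standard recipe suggests. Near-neutral broth may leave you only about a quarter as many viable cells at 18 hours, probably because it has less base to absorb the acid. Reproducible OD readings would not reveal that, as dead cells contribute too.

Divide cooled, autoclaved broth into three portions and bring them to pH 7.5, 8.5 and 9.0 with 1 M NaOH. Filter-sterilize each. Immediately before inoculating, add 10 µg/ml hemin and 2 µg/ml NAD, which would degrade if stored in alkali. Seed equally and shake at 200 rpm and 37 °C in your usual atmosphere.

After 18 hours, take the final pH and plate dilutions. Multiply colonies by the dilution factor and divide by the millilitres plated. Use the condition that counts highest across three independent days, because 9.0 is not a proven optimum for every strain. Finally, wash the cells into a common buffer and confirm that culture pH does not alter the staining.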